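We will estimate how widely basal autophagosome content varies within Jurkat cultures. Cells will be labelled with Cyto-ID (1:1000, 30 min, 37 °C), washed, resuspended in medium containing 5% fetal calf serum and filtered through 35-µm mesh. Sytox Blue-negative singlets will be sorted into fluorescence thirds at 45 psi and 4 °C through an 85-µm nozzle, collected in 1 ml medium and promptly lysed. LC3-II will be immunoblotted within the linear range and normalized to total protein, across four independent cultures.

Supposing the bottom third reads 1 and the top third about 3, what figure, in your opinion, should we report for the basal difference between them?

The step I would examine first is the sort, since pressure, shear and dilution into nutrient-free sheath could provoke autophagy. However, nozzle transit is momentary, whereas lipidating LC3 and building autophagosomes take minutes of warm metabolism. At 4 °C both formation and degradation are largely arrested, and prompt lysis leaves little opportunity for a response. All three fractions also share the same mesh, pressure and wait. To manufacture a threefold difference, handling would have to act strongly and selectively on one fraction in the cold, which is unlikely.

Cyto-ID does meet the cells while they are warm. As a cationic amphiphile, it could in principle disturb lysosomes and cause the brightest cells to retain LC3-II. But it would need to block turnover substantially to create that gap in 30 minutes, and there is little reason to expect this at the working dilution. Larger cells may also take up more dye, but your figure comes from an independent blot normalized to protein, which largely removes a simple size effect.

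The serum has a side effect too, because carried-over albumin counts as protein in a lysate assay. As a rough estimate, 10 µl of residual 5% serum medium contains 20 µg before any dilution by sheath, which matters beside a small pellet. Similar cell numbers and carryover would make most of this cancel in the ratio, and a cold PBS rinse or exclusion of the albumin band from a total-protein stain takes care of it.

I would report about threefold more LC3-II per unit protein in the top Cyto-ID third than in the bottom third, with the interval from your four cultures and no correction for sorting. That compares the averages of the two fractions as a measure of basal autophagosome content, rather than flux or the full range among single cells.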